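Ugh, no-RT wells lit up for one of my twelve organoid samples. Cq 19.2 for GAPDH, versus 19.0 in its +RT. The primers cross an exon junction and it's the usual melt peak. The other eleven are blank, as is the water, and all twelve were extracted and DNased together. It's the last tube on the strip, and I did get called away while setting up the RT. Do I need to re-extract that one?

No, I wouldn't re-extract. Most likely that no-RT tube got reverse transcriptase, or the +RT master mix, around the time you were called away. A Cq within 0.2 cycles of the +RT, with the same melt peak, is just what you'd get from two complete RT reactions.

Genomic DNA is a poor fit. GAPDH does have processed pseudogenes that can amplify with junction-spanning primers, but DNA would have to account for nearly all of your signal, in one sample from a batch where the other eleven came out clean. A little stray cDNA would also come up several cycles later. The other plausible slip is loading the +RT cDNA into both sets of wells on the qPCR plate.

To settle it, make a fresh +RT and no-RT pair from the same RNA and run GAPDH, with the old no-RT tube and a water control alongside. If the new no-RT is blank and the old one is still around 19, the mistake was in that tube. If both are blank, it was plate loading. Either way, your RNA is fine. For a quicker check, put the RNA straight into the qPCR, diluted to match the amount your cDNA normally contributes, since that is effectively a no-RT control.

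You can keep the original +RT if its Cq is in line with the other eleven and the new pair. If you do replace it, remake a couple of the other samples alongside to check for an RT batch shift, or all twelve if you have RNA to spare.

Only if the fresh no-RT also comes up early would I repeat the DNase treatment on that RNA, clean it up and retest. Blank, or at least five cycles behind the +RT and ideally ten, is good enough. Next time, put the no-RT reactions on their own strip and cap them before the enzyme comes out, so an interruption can't catch them.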